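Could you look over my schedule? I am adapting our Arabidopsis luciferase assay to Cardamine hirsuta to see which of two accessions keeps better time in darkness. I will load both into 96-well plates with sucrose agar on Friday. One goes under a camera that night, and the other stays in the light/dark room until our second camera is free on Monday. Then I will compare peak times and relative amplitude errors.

You could wrongly conclude that Monday's accession has a weaker, later clock. In Arabidopsis, a few extra light/dark cycles in wells can increase damping and failed fits, delaying peaks by roughly an hour each.

Put both accessions on each plate, stagger sowing, and load each plate just before the dusk when its recording starts. Report the percentage of unfitted seedlings, and score each as 1 when averaging relative amplitude error, so the weakest plants still count.

Cardamine may behave differently, so check with age-matched seedlings given zero to three cycles in wells.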